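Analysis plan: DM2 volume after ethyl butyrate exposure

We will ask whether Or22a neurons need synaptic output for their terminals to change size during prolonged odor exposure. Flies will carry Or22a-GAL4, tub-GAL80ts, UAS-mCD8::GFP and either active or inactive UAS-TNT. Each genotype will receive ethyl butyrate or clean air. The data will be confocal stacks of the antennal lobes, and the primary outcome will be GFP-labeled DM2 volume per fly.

Interpretation depends chiefly on limiting toxin exposure. TNT can damage axons, especially in young adults and at high expression. Prolonged induction at 30°C could therefore conceal growth and falsely suggest that growth requires output. The inactive construct would not resolve this, because it lacks both the blocking and the damaging action.

1. All groups will develop at 17°C and remain there for eight days after eclosion. This wait makes the axons less vulnerable and will not be shortened for convenience.
2. Our starting induction will be four days at 27.5°C, which produces less toxin than 30°C. Any extension will require separate validation.
3. Before the main experiment, we will pilot a few ages, temperatures and durations around these values. A blinded observer will score axonal beading, fragmentation and loss. If damage appears, we will increase age or reduce temperature or duration.
4. We will image odor responses in DM2 projection neurons to check transmission, then fix the gentlest schedule that blocks it.
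5. Both genotypes will follow that schedule, receiving odor or air during induction. Dissection will fall around adult day 12 unless the pilot changes the timing.
6. Experimental stacks will also be scored blind for damage before segmentation. Volume differences accompanied by injury will not be attributed to silencing.
7. To assess the odor effect, we will divide each volume by the median of air-exposed flies of the same genotype and compare the odor-related change between genotypes. To assess silencing alone, we will compare raw volumes of the air groups, since normalization removes baseline differences.

The starting age and temperature have practical support from only one receptor class, and some damage may remain. Our conclusions will exclude plasticity confined to early adulthood. They will concern release in general, because TNT can block neuropeptides as well as acetylcholine.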